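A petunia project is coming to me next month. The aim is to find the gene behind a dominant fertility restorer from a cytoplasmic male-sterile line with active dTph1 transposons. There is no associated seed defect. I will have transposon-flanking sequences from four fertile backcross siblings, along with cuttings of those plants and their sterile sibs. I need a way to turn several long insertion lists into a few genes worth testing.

My instinct is to keep only the sites common to every fertile sibling, but then one bad call could erase the gene. In CMS-S maize tagged with Mu, the causal insertion does sometimes go undetected in a fertile relative. Some such plants might carry a different restorer, though the direct evidence is thin. I can't assume that petunia produces true noncarriers, so I'll have to examine any exceptions myself.

I'll make two lists, one of sites in all four siblings and one of sites in three. The second gets its turn if the first is empty or its candidates fail. For each missing call, I'll repeat the genotyping by PCR with controls, which should help distinguish a detection miss from a real absence. I'll also genotype the sterile sibs to see whether the insertion tracks fertility.

Scoring defective seed for allelism is no use here, because this restorer leaves seed normal. A confirmed noncarrier will therefore stay unexplained for now. I'll keep any insertion that otherwise follows fertility and name the gene only when independent alleles restore it too.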